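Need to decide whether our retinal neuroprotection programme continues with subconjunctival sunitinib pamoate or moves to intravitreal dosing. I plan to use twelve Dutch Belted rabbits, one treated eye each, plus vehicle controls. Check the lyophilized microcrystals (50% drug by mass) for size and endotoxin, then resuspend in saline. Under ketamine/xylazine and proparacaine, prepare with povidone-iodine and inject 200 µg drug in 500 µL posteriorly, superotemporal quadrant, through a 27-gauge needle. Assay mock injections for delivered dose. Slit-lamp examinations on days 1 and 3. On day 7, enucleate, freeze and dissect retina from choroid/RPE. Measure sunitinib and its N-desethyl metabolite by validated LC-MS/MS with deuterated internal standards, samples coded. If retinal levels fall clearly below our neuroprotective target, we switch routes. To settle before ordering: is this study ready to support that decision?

A low retinal level only counts against the route if the dose stayed where it was placed, so I will follow the drug from the vial. Hydrophobic microcrystals can clump in saline, settle and cling to the syringe, but the mock injections should expose those losses. Light can isomerize sunitinib, although a validated assay with deuterated standards should already accommodate that. Povidone-iodine and proparacaine can disturb the surface epithelium, but the needle bypasses that barrier, and anaesthetic effects on blood flow are brief compared with seven days.

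The saline also has a mechanical effect. A rabbit's conjunctiva can accommodate 500 µL, but that makes a large bleb, which can spread forward and push suspended crystals back through the needle track. Mock injections measure what leaves the needle, so they would miss this loss, and by the first slit-lamp examination any escaped material would be gone. Poor retention could then look like poor penetration. The volume seems unnecessary, because 200 µg of drug is only 400 µg of solids, or 8 mg/mL in 50 µL, which should pass through a 27-gauge needle.

Next I consider pigment. Sunitinib binds melanin strongly, so Dutch Belted rabbits provide a realistic barrier, and their choroid/RPE may hold far more drug than the retina. Freezing limits redistribution after death, but pigment can adhere to the retina during dissection. The plan already separates these tissues, however, and appreciable carryover is visible against pale retina. Any residue would raise the reading, so it would warrant caution over a marginal pass but could not produce the clear shortfall that triggers a switch.

I would make one change before ordering: deliver the same 200 µg in roughly 50 µL, using that suspension for the planned mock injections too. I am moderately confident that 500 µL risks enough unmeasured leakage to make you abandon a workable route, although I cannot predict the fraction lost. With the smaller volume, the study should support your decision.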